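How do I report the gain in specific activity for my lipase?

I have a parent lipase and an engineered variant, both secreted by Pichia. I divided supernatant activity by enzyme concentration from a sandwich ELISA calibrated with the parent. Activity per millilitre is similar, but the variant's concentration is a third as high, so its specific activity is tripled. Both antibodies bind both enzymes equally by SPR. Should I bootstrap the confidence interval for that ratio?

A bootstrap over independent cultures is fine, but it cannot reveal a biased denominator, and your entire gain comes from the denominator. An ELISA that sees only a third of the variant would give these numbers with no catalytic improvement. Separate SPR measurements do not exclude that, because the detector must bind enzyme that is already captured and possibly altered in shape. Linear dilutions would not exclude it either.

Purify some of each lipase from your Pichia process and determine concentrations by A280. Run both dilution series together in blank culture supernatant, fit four-parameter logistics, and check parallelism. Calculate r = variant concentration reported by the parent curve / actual variant concentration.

If r is constant, the corrected activity ratio is your current ratio multiplied by r. Thus an r near one third would erase the gain, while an r near one would support it. If r varies, reassay using the variant as its own standard. Confirm recovery with roughly five spike levels across several days, then calculate your interval, including the uncertainty in r.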